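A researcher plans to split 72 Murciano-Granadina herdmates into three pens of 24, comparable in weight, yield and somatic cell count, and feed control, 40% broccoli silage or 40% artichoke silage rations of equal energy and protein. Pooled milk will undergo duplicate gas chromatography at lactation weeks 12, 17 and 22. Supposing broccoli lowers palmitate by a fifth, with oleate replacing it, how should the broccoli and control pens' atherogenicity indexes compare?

Let's put the index on the board: laurate plus four times myristate plus palmitate, all divided by total unsaturated fatty acids. Swapping palmitate for oleate shrinks the top and enlarges the bottom.

We can use rough goat milk values, as percentages of total fatty acids: 5 for laurate, 10 for myristate, 28 for palmitate and 27 for unsaturates. That gives the control pen 73/27, or about 2.7. A fifth of the palmitate is 5.6 points, so the broccoli pen becomes 67.4/32.6, or about 2.1.

Could the pens have differed enough beforehand to mimic or hide that? We matched weight, yield and cell count, but individual goats also vary in milk fat composition. If palmitate has a standard deviation of roughly three points between animals, chance differences between pens of 24 will be around 0.9 points. Our shift is about six times that, and these are herdmates of one breed, so an imbalance that large is unlikely. A pooled sample before the diets start would document this cheaply.

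We should also look at myristate, since it counts fourfold. To cancel the change, it would have to climb about five points, half its starting value. Nothing here suggests that, and diets that raise oleate usually leave myristate steady or lower it.

So we expect the broccoli pen's atherogenicity index to be roughly 20 to 25% below the control's, about 2.1 against 2.7, at each sampling where the swap holds. The exact values will depend on the herd's starting profile.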